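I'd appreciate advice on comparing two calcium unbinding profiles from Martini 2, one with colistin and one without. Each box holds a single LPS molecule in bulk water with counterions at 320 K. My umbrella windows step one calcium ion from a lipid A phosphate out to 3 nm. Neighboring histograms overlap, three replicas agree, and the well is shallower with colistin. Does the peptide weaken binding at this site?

Such comparisons can mislead in Martini 2 membranes, where stripping calcium from packed LPS can freeze the headgroup layer and colistin hastens the change. Your lone molecule in solution has no such layer, so the ordinary analysis applies.

Build both profiles with WHAM, apply the radial entropy correction if you restrained a three-dimensional distance, and align their plateaus. Integrate over the same bound region in each and estimate uncertainty from the replicas. If the difference exceeds that uncertainty, report that colistin weakens calcium binding at this site in your model.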